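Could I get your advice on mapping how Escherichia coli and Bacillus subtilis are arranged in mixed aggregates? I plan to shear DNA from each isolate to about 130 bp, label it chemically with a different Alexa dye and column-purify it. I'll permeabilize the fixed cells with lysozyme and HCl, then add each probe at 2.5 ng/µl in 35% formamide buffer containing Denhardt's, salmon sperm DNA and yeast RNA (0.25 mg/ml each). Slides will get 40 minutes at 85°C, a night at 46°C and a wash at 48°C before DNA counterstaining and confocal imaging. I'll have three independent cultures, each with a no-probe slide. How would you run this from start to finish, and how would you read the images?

My first thought is whether labeled fragments could simply stick to fixed cells, which a no-probe slide wouldn't reveal. To mislead me, sticking would have to rival hybridization across megabases of target. With Denhardt's, free dye removed and a hundredfold excess each of unlabeled DNA and RNA, that seems unlikely. Indiscriminate sticking would also put both colors on both species, rather than produce two clean populations.

I also wonder about conserved sequences, especially abundant rRNA. However, ribosomal genes make up only about 1% of each probe, the matching fragments compete with the mismatched ones, and most of these two genomes are too divergent to cross-hybridize. I'd expect some minor signal in the wrong channel without a change in identity. Pure cultures given both probes would measure this and sticking together.

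So I'd run it as planned. I'd check fragment size and dye incorporation, fix the aggregates gently in paraformaldehyde, and settle them on coated slides beside pure-culture spots. After lysozyme and HCl, I'd rinse, dehydrate through ethanol and add both probes. I'd seal the slides against evaporation for the 40 minutes at 85°C, hybridize overnight at 46°C, wash in prewarmed buffer at 48°C, then counterstain and mount. I'd collect sequential confocal stacks at fixed settings, using the no-probe slides for autofluorescence and the pure cultures for thresholds. I expect two distinguishable populations, with signal concentrated over the nucleoids. I'd segment cells in three dimensions and assign each by its background-corrected color ratio, leaving counterstain-only cells unclassified and checking double-colored objects for overlapping neighbors. For each culture, I'd then compare nearest-neighbor identities with shuffled labels: excess same-species neighbors indicate segregation, while agreement with the shuffle indicates random mixing.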